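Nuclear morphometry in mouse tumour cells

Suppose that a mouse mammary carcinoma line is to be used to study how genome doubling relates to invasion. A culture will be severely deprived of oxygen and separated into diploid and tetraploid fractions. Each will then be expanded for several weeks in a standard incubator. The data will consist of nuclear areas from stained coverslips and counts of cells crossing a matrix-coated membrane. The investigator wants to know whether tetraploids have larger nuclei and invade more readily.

The essential control is a diploid fraction that has never been hypoxic and has been passaged as often as the test cells. Diploids from the treated flask seem a closer match, but they cannot be assumed to stay as they were sorted. In one human Ewing sarcoma line, such cells begin with normal nuclei and, after 6–10 passages in normal oxygen, have enlarged ones resembling those of their tetraploid siblings. Unexposed diploids do not change. Comparing the siblings then conceals the enlargement of both, and an inspection on sorting day gives no warning. The mechanism is unknown, and whether mouse cells do the same must be checked as follows.

1. Grow an unexposed culture beside the hypoxic one, and sort diploids and tetraploids from each.
2. Base the gates on a DNA stain together with a cell cycle reporter such as FUCCI. A diploid cell in G2/M contains as much DNA as a tetraploid cell in G1.
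3. Just after sorting, measure nuclear area in the four fractions against the parental line.
4. Expand the fractions in parallel, and repeat the measurement at the passage used for the invasion assay.
5. Compare every fraction with its own starting values, and confirm that the unexposed diploids are stable.
6. Measure DNA content in the exposed diploids if they have enlarged. Size alone neither establishes ploidy nor shows that two fractions will invade alike.

Include the unexposed tetraploids in the invasion assay. The exposed tetraploids differ from the reference in oxygen history as well as ploidy, so that pair alone cannot assign an effect to genome doubling.

The late measurement determines what happens next. When both diploid fractions have moved, review culture, sorting and imaging. When neither has, run the assay with the unexposed reference. When only the exposed diploids have enlarged, withdraw them as a diploid control.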